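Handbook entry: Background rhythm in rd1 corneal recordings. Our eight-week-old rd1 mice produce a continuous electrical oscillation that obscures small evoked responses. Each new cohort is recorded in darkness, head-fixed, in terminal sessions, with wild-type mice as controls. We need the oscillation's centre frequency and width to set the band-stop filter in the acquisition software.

1. Induce with intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), adding 10% ketamine doses before the hour is up. Expect a 10-15 Hz peak about 5 Hz wide, matching isolated retina in frequency.
2. Do not substitute urethane, however long the session. It slows the rhythm to 7-8 Hz and narrows it to roughly 1 Hz, so your filter would miss most of the usual band. Omit diazepam, which nearly abolishes the rhythm.
3. Allow spontaneous breathing, because its 1-3 Hz artefact lies well below the peak.
4. Tape back the whiskers and record at 0.1-500 Hz, sampling at 2 kHz.
5. Filter five-second epochs at 1-45 Hz, reject artefacts and average each eye's spectra. Fit log power as an aperiodic background plus Gaussians. Width at half maximum is 2.355 standard deviations.
6. Use the median centre, and widen the median width to cover differences between animals.
7. Exclude artefacts by checking controls, breathing and heartbeat.
8. Keep the filter tunable, because the anaesthetic evidence is sparse and lacks awake recordings.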